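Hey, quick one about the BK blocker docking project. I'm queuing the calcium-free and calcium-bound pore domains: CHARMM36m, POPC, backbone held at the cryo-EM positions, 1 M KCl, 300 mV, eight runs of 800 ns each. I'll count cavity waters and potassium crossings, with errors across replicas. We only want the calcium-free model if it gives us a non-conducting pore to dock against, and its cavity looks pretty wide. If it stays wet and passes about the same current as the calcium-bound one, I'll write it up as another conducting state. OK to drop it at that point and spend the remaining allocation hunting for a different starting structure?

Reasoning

The decision turns on whether this setup would let a calcium-free BK pore close. Eight runs of 800 ns at high salt and voltage should reveal substantial conduction if it is present. Force field errors in absolute current matter less because the two structures are treated alike. Similar currents could therefore be a reproducible result, but agreement between replicas cannot expose a bias that they all share.

The wide cavity is the next consideration. BK does not appear to close through a tight helix bundle crossing, and fairly large blockers can reach its cavity in the closed state. Width alone therefore says little. Conduction may instead stop because the calcium-free cavity becomes more hydrophobic and loses water, with lipid tails potentially entering through side openings between the helices.

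Either process can depend on small movements of the pore lining. Holding the backbone at the cryo-EM coordinates prevents that relaxation, while a freshly built system normally starts with a water-filled cavity and lipids outside it. A strong field further favours water and ions remaining inside. The protocol could thus keep a functionally closed structure wet and conducting, and a replacement structure might behave the same way. Removing every restraint has its own cost, since the isolated pore lacks the domains that hold it in the calcium-free state.

The model should not be dropped or reported as another conducting state on that result. An artefact of the setup is the likelier reading, though the relative roles of drying and lipid entry are uncertain. The remaining allocation is better spent equilibrating both models without voltage, with the pore helices free and only the truncated ends restrained, while tracking cavity lipids alongside water. Conduction can then be retested. If only the calcium-free pore shuts, its relaxed conformations become the docking candidates.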